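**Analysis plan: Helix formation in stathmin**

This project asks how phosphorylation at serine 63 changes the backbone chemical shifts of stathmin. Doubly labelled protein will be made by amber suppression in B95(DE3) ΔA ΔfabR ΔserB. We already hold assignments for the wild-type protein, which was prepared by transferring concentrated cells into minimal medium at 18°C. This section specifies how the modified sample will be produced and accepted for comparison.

We will not reuse the wild-type protocol, because in this RF1-free host it can give abundant protein that is up to 90% misincorporated. Instead, we will dilute starter 1:100 into complete labelled medium, induce at an OD600 of 0.6–0.8 and express warm. Because sites may differ, an unlabelled pilot will compare 25, 30 and 37°C. Conditions will be ranked first by Phos-tag band intensity, calculated as shifted/(shifted + unshifted), and only then by yield. We anticipate roughly 80–90% phosphorylation at 37°C and will verify the final sample by gel and mass spectrometry.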